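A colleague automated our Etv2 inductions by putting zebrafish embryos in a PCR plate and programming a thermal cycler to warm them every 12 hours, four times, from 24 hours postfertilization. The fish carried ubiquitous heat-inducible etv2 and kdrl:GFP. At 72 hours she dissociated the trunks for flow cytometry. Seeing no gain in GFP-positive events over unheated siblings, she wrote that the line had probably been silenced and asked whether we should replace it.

Keep the line for now, since a working transgene would be expected to give this outcome. Etv2 normally rises and falls around specification. A single pulse switches on kdrl:GFP strongly in fast muscle, but four at this spacing approximate sustained exposure and leave practically no ectopic cells, despite kdrl being a target. They also dim native vessels, which a total GFP count cannot distinguish from converted fibers.

Rerun the plate with one, two and four cycles of 30 minutes at 38.5°C, all beginning at 24 hours. Check the temperature inside a well, and give siblings lacking inducible etv2 each program to isolate the effect of heat. Before dissociating at 72 hours, photograph muscle, intersomitic vessels and hearts. Green fibers after one cycle would clear the line. Why repetition removes the signal is unresolved, so any claim of cell death needs tracking and apoptosis staining.

This advice should not be copied directly to human cultures. They can convert during days of continuous ETV2, so test that there, with and without withdrawal.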